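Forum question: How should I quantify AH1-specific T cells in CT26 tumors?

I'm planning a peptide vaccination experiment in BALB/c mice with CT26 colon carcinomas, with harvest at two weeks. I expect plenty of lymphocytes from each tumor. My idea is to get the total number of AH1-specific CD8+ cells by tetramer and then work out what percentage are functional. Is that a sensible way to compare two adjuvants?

Best answer: Since you have enough cells, count by both tetramer and intracellular IFN-γ, and drop the percentage. In B16-F10 melanomas shortly after DCT vaccination, tetramer picks up fewer cells than IFN-γ staining, which makes that percentage flatter an impaired population. The same gap isn't established for your setup, but running both is worthwhile.

Make a tetramer tube, an AH1 peptide tube and an unstimulated tube from each tumor. A reasonable starting protocol is 1 µg/mL peptide for five hours, with brefeldin A going in after hour one. Keep CD3-dim and CD8-dim events, and subtract the unstimulated signal.

If IFN-γ gives more cells, tetramer is undercounting. If tetramer matches or exceeds it, you still can't call tetramer the total, because each assay may overlook different cells.

Whichever way it goes, list both counts for each adjuvant. Then rank the adjuvants for T cell quality by the responders' IFN-γ brightness, CD107a staining and sensitivity in a tenfold peptide titration, using each mouse's spleen as the reference.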